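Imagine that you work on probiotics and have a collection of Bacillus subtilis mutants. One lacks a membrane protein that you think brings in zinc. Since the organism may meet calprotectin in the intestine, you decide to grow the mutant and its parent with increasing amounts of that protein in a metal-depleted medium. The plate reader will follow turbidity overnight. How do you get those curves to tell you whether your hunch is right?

Put 25 µM manganese into every well of your main series, and add no zinc. Why feed cells a metal in a starvation experiment? Because calprotectin takes away two, and you are asking about one. Without manganese, even the parent falters, and the difference you came to measure can vanish. Up to 400 µg/mL protein, this supplement leaves manganese to spare, so the poorer zinc scavenger should drop behind. Not every laboratory sees this, so check in your own strains that the manganese is harmless and that zinc closes any gap.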